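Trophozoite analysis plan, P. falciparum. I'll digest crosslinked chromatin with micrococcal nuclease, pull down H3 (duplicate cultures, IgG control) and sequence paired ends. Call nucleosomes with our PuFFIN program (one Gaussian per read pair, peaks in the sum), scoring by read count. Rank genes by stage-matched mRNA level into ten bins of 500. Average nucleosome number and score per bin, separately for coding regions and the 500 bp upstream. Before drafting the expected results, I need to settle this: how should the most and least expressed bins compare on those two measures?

Number and score both come from the same read pile, so they aren't independent: a thinly covered region gets lower scores and may lose weak peaks too. Could PuFFIN create an expression trend that way? It never sees the mRNA ranks, and it treats every bin identically within the same library. It can pass on a coverage difference, but it has no way to invent one that follows expression. With 500 genes per bin, occasional split or merged peaks should largely average out. Coding counts should be expressed per kilobase, since gene lengths differ.

In the upstream 500 bp, the most expressed bin should have fewer nucleosomes and lower scores than the least expressed, consistent with more open active promoters. That window holds only about three nucleosomes at most, so expect the mean count to differ by a fraction of a nucleosome, with score the more sensitive measure.

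Coding regions should remain well covered in both bins and needn't follow the promoters. Heavy transcription can displace histones, but highly expressed falciparum genes tend to have more GC-rich coding sequence, which favours both nucleosome formation and fragment recovery. The direction is therefore less certain here.

The draft should predict fewer, weaker upstream nucleosomes in the top bin, with a graded trend through the intermediate bins in both cultures, and, more tentatively, similar or somewhat higher nucleosome density and scores in its coding regions.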